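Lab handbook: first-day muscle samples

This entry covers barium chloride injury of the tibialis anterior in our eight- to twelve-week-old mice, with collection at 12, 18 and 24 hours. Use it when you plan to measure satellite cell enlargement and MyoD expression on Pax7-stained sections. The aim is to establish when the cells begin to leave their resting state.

Barium chloride injury reduces the very population you are about to measure. By 18 hours about half the satellite cells are undetectable after 10 µL, and far more after 50 µL.

1. **Inject 10 µL of 1.2% barium chloride in sterile demineralised water.** This step matters most. It cuts fluid and dose together, so it retains more cells whichever drives the extra loss.
2. **Do not substitute the 50 µL regeneration protocol.** Proliferation is similar by day four, so good later results say little about first-day samples.
3. **Include uninjured muscles.** They show how many cells you started with.
4. **Section at several levels, and score damaged and spared regions separately.** Small injections can miss patches, whose cells boost the count but may remain inactive.
5. **If coverage is poor, try repositioning the needle in subsequent injections.** Adding volume costs cells.
6. **Record absolute counts with every percentage.** Your time course describes only the cells still detectable, so label it that way and put the uninjured count on the same figure.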